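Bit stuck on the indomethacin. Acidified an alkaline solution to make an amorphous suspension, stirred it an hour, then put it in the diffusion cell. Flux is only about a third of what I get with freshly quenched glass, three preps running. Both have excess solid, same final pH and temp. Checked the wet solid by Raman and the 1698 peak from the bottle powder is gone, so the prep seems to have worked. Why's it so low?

Your suspension has probably crystallised into another polymorph during that hour. Losing 1698 cm⁻¹ only shows that the gamma form is gone. Wet amorphous indomethacin readily gives alpha or other metastable forms, whose lower solubility reduces flux however much excess solid you have.

1. Overlay your existing spectra on the quenched glass across the whole range, especially 1550 to 1750 cm⁻¹. Amorphous material has a broad band near 1680, while alpha has sharper bands, including one near 1650. Other sharp bands suggest another form. Check for crystals by wet powder diffraction or birefringence under crossed polarisers, since no single band can exclude them.
2. Make another prep and sample at about 2, 10, 30 and 60 minutes for Raman and dissolved drug. A falling concentration as the bands sharpen settles it and gives you your working window.
3. Skip the hour of stirring. Acidify quickly with good mixing and load immediately. Make the alkaline stock just beforehand with minimal base, because indomethacin hydrolyses rapidly at high pH.
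4. If it converts too quickly, predissolve about 0.1 mg/mL PVP or HPMC, increasing towards 1 mg/mL if needed. Match the polymer and salt levels in the glass comparison.

If the whole spectrum matches the glass and you detect no crystals, check the stock and donor by HPLC for hydrolysis. Freshly quenched glass is your fallback, but check either solid again after the flux run.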